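One clean peak at the predicted mass can persuade an analyst that an enzyme's product has been found. For enzymes that make rings with an oxygen–oxygen bond, that peak may be an isomer, probably formed when supplementary iron opens the ring.

Sequencing facilities have a similar trouble. Libraries meant to record the ends of RNA molecules can contain realistic tags that carry primer sequence, possibly because the enzyme copies the primer and then switches templates.

Each procedure creates something extra that passes the usual test of identity. Please bear this in mind with bookings like the following.

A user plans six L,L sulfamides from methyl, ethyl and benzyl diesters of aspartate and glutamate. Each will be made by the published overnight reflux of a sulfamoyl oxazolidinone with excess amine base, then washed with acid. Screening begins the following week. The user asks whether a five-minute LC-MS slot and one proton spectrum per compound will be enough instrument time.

Such quick checks assume that a harsh step has done only one thing, whereas molecules with several reactive positions often leave it as a family. Hot base stands where the iron and the copying enzyme stood, and the lookalikes are diastereomers. They match in mass and may overlap in a short run, so purity would read high and mixtures would enter the screen as single compounds.

Following the published method does not protect you. It can scramble these centres, probably by reversible α-deprotonation, although the evidence is limited and the ratio cannot be forecast. Book carbon spectra of crude and purified samples, and allow for doubled signals of comparable intensity. Reserve HPLC time to verify separation with a reference made from one opposite enantiomer.

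To reduce the risk of rebooking, prepare the sulfamoyl chlorides without base (3.3 equivalents of sulfuryl chloride, hot acetonitrile, 24 hours). Add triethylamine last to the ice-cooled coupling, and limit it to 30 minutes at room temperature. Bring us the first crude product before making the other five.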